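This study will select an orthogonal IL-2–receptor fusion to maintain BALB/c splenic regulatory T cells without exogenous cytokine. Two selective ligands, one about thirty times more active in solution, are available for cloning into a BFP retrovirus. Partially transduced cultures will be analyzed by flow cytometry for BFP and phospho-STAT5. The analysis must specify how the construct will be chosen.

Both ligands will be tested on matching panels of glycine-serine and CD25-derived linkers. Soluble activity earns no preference, because tethering can reverse the order in these cells, although that is known for just one pair and remains unexplained. The primary endpoint is percent BFP-positive after five days of withdrawal divided by percent BFP-positive after one. Phospho-STAT5 in transduced cells is secondary, as it can rise despite poor support. Constructs that induce it in BFP-negative cells will be excluded. We will advance the remaining construct with the largest endpoint.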